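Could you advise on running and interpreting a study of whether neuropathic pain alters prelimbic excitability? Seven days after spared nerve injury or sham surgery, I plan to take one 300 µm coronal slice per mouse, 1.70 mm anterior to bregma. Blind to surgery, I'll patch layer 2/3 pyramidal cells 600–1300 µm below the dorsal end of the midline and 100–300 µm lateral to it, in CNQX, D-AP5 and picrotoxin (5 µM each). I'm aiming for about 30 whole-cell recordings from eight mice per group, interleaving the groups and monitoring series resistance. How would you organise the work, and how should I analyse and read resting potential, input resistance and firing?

My first thought is position, since layer 2/3 cells vary with depth and towards the cingulate border. To create an injury effect, though, that variation would have to be sampled differently in the two groups. You have fixed the slice level and recording window, and you choose cells blind, so position should add scatter without favouring either group. Your sampling is sound.

For the work itself, I'd randomise surgery, confirm allodynia before day seven's recordings, and have someone else hold those scores so you stay blind. Record contralateral to the operated leg, aiming for three or four cells per mouse, with constant temperature, solutions and recovery time. Set exclusions beforehand, such as series resistance above 25 MΩ or drifting by more than 20%.

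Read resting potential at zero current shortly after break-in. Then, with the bridge balanced, hold near −70 mV and obtain input resistance from small hyperpolarising steps. Follow with 500 ms depolarising steps in roughly 20 pA increments for rheobase, spike threshold and spike counts.

Cells from one mouse are related, so your replication is eight animals per group. Use mixed models with surgery as a fixed effect and mouse as a random effect, adding current, its interaction with surgery, and cell nested within mouse for firing. Make the firing curve the primary outcome, and show mouse means with confidence intervals.

With fast synaptic transmission suppressed, differences mainly reflect the cells' own properties. More firing with higher input resistance and lower rheobase suggests reduced resting conductance, especially potassium conductance if the cells also rest more depolarised. Altered firing with unchanged resistance points towards voltage-gated or afterhyperpolarisation currents.

Run it as planned, and read a leftward or upward shift in the firing curve as increased excitability after injury, the reverse as reduced excitability, and overlapping curves as no change larger than your confidence intervals allow.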